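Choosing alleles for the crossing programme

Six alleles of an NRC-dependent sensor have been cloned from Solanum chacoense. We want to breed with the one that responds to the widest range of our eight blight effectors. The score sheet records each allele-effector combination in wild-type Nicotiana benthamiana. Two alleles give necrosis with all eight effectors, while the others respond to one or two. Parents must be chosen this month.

1. Before ranking, express each allele alone in wild type and nrc2/3/4 plants. Necrosis confined to wild type suggests that resident helpers are firing without effectors, mimicking broad recognition.
2. Move affected alleles into the knockout, since weaker promoters may not help.
3. Select an S. chacoense NRC that supports a known recognition pair but stays quiet alone and with the allele, because donor helpers can misfire too.
4. Deliver allele, helper and effector together, and rank on these scores, which now reflect recognition.
5. Challenge stable transformants before crossing, because recognition need not confer protection.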